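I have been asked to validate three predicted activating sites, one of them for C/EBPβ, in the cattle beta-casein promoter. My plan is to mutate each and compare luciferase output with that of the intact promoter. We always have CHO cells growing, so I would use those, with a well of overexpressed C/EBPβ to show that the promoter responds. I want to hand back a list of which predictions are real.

Every verdict would rest on CHO, picked because it is handy. An HPV33 C/EBPβ-site mutation drops activity roughly fourfold in HeLa but barely shows in C33A, where overexpressed LAP still stimulates the promoter. So my overexpression well is no safeguard. Labs' results aren't uniform, and casein could be another story, so I need my own comparison. I'll run three independent transfections in CHO alongside mammary cells, preferably ones that register known activating-site mutations for these factors, taking mutant over intact within each. Any site that shows only in mammary cells gets measured there and listed as cell-dependent.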